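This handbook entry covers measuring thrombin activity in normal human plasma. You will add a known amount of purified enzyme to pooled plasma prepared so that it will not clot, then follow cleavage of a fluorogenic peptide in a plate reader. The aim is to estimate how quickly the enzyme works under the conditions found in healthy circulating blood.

1. Identify the conditions you need to represent. Neutral assays can understate cleavage in acidified cells, as with caspase-8, which cuts gasdermin E markedly better at pH 6.5. Normal plasma stays near pH 7.4, so activity in acid is irrelevant here.
2. Buffer the samples to pH 7.4 at 37 °C, because plasma turns alkaline as carbon dioxide escapes.
3. Read immediately, since plasma inhibits thrombin, and subtract an enzyme-free blank to remove background.
4. Report the initial rate at pH 7.4 as your answer.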